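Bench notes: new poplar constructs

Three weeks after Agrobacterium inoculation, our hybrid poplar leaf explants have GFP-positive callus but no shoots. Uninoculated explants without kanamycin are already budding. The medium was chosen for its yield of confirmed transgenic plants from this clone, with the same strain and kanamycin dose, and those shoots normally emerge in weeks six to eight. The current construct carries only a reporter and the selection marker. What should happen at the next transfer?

Continue on the same medium. Persistent fluorescent callus without shoots calls for testing other auxins and finely spaced doses when a recipe has proved itself only on untransformed tissue. Ours was chosen by recovering transgenic plants under these conditions, and its shoots are not yet due.

1. Transfer fortnightly with hormones and antibiotics unchanged, to replenish nutrients and maintain selection.
2. Check that uninoculated explants on kanamycin remain suppressed, because growth there warns of escapes. Earlier budding without kanamycin is expected.
3. Remove dead or overgrown pieces so that they do not spoil the plate.
4. Score fluorescent shoots during weeks six to eight, dividing by all explants inoculated. Count one per explant to avoid counting an event twice.
5. Root shoots under selection. Use transgene PCR to detect the insert, a negative vir PCR to exclude lingering bacteria, and Southern blotting to establish integration.
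6. Compare the final yield with our records. Troubleshoot if it falls clearly short once the normal window has passed.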